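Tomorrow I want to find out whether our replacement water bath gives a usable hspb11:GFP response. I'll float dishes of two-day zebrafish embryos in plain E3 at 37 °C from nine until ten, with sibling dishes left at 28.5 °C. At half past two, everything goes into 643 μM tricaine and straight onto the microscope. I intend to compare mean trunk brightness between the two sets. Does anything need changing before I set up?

I should run this as written, with the normal tricaine dose for the photographs.

The circumstance that would worry me is anesthetic in the dishes while they are in the bath. That wipes out this reporter's response to the hour of heat, and I could end up blaming a perfectly good piece of equipment. It probably happens because the warmth works by making the muscles more active, and anesthetized embryos lie still.

But my dishes contain only E3 between nine and ten. The embryos first meet tricaine four and a half hours after they come out, when the GFP I want to measure has already been made. Whether the drug interferes through movement or through something else, it cannot affect an induction that took place before it was added. Extra anesthetic control groups would tell me nothing useful about the bath.

I expect the heated set to be plainly brighter, and if it isn't, checking the water temperature and the imaging is the right response. I'll anesthetize both sets alike, hold the exposure constant, and compare the means.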